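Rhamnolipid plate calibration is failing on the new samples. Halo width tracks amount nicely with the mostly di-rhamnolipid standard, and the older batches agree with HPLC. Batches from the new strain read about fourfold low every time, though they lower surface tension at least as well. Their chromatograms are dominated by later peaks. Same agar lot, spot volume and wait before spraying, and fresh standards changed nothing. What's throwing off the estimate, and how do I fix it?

Your standard probably no longer matches your samples. Assuming reversed-phase HPLC, later peaks mean more hydrophobic material, most likely mono-rhamnolipids or congeners with longer chains. These can lower surface tension very well but spread less across agar, so a di-rhamnolipid curve underestimates them.

The fix is to calibrate with the new strain's own product. Quantify one representative batch by HPLC, make six or seven twofold dilutions from about 2 g/L, and spot them in triplicate alongside the old standard, keeping the solvent and pH the same. Plot halo width against log amount, then use that curve to predict two or three independent batches. If those agree with HPLC, you have a working assay. Only use a simple fourfold correction if the two curves are parallel across your working range.

To identify the late peaks, run a mono-rhamnolipid standard or request negative-mode LC-MS. Ask about HAAs too, the sugar-free precursors, which also elute late and are surface active. If they are abundant, integrate them separately so they don't inflate your rhamnolipid total. Check the HPLC response factors as well, because applying the di-rhamnolipid factor to every peak could account for part of the gap.

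A smaller possibility is sample pH, particularly after acid precipitation. Rhamnolipids become much less soluble when protonated, and the hydrophobic ones suffer most. Dissolve a new batch and the standard in the same dilute buffer at pH 7 to 8 and spot them again. If the gap narrows, make that buffer routine.

Should the congener ratio vary with medium or harvest time, no single halo curve will hold. In that case, quantify by HPLC and keep the plates for screening. An orcinol assay on extracts is a cheap fallback, but it also needs correcting for composition, since mono-rhamnolipids carry less rhamnose per gram. Freeze aliquots of your matched standard and put one on every plate to catch drift.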